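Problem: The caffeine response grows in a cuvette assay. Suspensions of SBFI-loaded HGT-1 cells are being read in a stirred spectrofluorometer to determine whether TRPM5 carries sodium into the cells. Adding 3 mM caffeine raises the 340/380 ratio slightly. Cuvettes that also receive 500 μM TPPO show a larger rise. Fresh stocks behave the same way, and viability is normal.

Test TRPM5 by knockdown, verified by qPCR, alongside mock and non-targeting controls. For each suspension, calculate R(caffeine)/R(vehicle) − 1 from the 30-minute ratios. Expect silencing to remove most of the response. At 500 μM, TPPO itself raises this signal about as much as caffeine, so the combination roughly doubles it and cannot exclude TRPM5. Lower doses may differ, which you can check in TPPO-only cuvettes. Use knockdown for TRPM4 too, and avoid simply swapping blockers, since nicotine lowers resting sodium and 9-phenanthrol overlaps SBFI's spectrum.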